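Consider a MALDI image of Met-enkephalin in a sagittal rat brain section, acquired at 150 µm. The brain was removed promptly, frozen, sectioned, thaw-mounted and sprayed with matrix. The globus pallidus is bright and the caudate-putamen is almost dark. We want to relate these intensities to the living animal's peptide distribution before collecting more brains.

In a simple first-order model, signal is proportional to C × exp[−k(t₁ + t₂)]. Here C is the living concentration, k the local cleavage rate, t₁ the time before freezing and t₂ the time spent thawed. Because k varies regionally, darkness can reflect digestion.

Hurrying shortens only t₁. Denaturing the peptidases makes k effectively zero from then on. Therefore, start heating the fresh brain in a conductive stabilizer at 95 °C within one minute of decapitation, heat it through, and freeze afterward. Many intact peptides gain severalfold, while the minor deformation matters little at 150 µm.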